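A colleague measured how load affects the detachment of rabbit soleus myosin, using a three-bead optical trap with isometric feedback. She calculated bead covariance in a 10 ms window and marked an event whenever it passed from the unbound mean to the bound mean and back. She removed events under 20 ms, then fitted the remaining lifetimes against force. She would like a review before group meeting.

Before removing anything, join neighboring events wherever the gap is under 20 ms, twice your window, and the force on the motor bead, whose trap is steered, never returns to baseline. Judge that return against the mean and noise of nearby long unbound stretches. Require both conditions, since timing alone would also join real rapid rebindings.

Under feedback, covariance can jump for a few milliseconds while myosin remains attached, even reaching the unbound mean. Your detector would score this as a release, inflating the detachment rate. The earlier piece would also have its force biased toward zero, because its baseline would be read under load. Your duration filter cannot put the pieces back together.

Once they are joined, apply the 20 ms cutoff and allow for it in the fit. Average force with 2 ms trimmed from each end, and subtract the relaxed baseline after the final release.

These jumps are known from cardiac myosin, so check whether your soleus traces show load persisting through brief gaps. If none do, your event list can stand.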